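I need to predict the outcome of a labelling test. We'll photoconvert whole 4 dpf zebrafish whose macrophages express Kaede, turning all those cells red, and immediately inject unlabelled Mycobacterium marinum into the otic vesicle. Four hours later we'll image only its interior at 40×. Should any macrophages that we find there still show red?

Looking only within a compartment leaves out cells that stop on its doorstep, which distorts any estimate of how many responded. That may well happen here: unlike at 3 dpf, macrophages at 4 dpf tend to gather around the vesicle, so measuring recruitment would mean including the tissue outside.

But my question concerns the colour of those that enter, and the answer is the same whether they are few or many. Kaede converts irreversibly, and the red protein lasts far longer than four hours.

I'll predict red cells, perhaps with a little newly made green protein. We can keep the interior view as planned and record both channels for each macrophage present.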